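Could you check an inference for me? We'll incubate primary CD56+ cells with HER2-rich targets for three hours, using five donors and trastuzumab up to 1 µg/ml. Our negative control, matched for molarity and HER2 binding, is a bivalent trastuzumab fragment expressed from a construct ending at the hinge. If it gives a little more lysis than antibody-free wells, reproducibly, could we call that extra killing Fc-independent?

A disabled reagent that still gives a signal raises the question of how disabled it is. Where some function survives, a high dose or a sensitive response can make it count. A knocked-down protein can still collect at a DNA break, for instance, so normal repair doesn't prove it unnecessary.

In your assay, that would require a weakened Fc. Deglycosylated trastuzumab has one, and despite negative binding and NK92 tests, it drives primary cells to about 40% of parental lysis at 1 µg/ml. It has to be titrated as an active antibody.

Your construct stops at the hinge, though, so no Fc is ever made, and there is no undigested parent to carry over. Yes, you could call the excess Fc-independent. Subtract the antibody-free value within each donor, and report the fragment's curve beside trastuzumab's.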